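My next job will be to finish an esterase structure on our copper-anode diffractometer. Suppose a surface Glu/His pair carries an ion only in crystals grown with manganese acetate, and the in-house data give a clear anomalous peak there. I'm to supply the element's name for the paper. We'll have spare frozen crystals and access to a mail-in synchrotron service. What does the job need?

Our fixed energy can't settle this. Sites that need manganese to fill may also hold zinc that was never added, and zinc's anomalous signal is weak with copper radiation. I'll mail a crystal for a fluorescence spectrum at about 12 keV. For manganese, and for zinc or any other metal detected, I'll request data just below and above the edge, all from that crystal. Manganese scatters at zinc's edge too, so I need the jump between commonly scaled maps. I'll name each element whose edge makes the site's peak jump, and report a mixture if several do.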